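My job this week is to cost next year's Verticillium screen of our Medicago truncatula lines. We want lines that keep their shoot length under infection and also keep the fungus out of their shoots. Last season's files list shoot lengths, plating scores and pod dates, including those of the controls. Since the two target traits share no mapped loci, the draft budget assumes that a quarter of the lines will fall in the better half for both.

That quarter assumes independence, which the map cannot promise me. Both traits might track how quickly a line develops. I'll take days to first ripe pod in the controls, correlate it with relative shoot length and with colonisation, and multiply the coefficients. If both were about −0.5, I would expect about +0.25, meaning that lines which hold their growth tend to admit more fungus. Fewer than a quarter would then be likely to pass, and we would need more lines. I don't know the signs for Medicago, so this calculation comes before the budget.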